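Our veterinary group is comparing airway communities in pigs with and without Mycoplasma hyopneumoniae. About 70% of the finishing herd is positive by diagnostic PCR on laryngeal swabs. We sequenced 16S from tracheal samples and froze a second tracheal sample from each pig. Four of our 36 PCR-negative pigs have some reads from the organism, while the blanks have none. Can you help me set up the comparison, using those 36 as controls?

Check those four pigs first. With infection this common, even a test with 95% sensitivity leaves about a tenth of negatives infected, and a laryngeal swab can miss organisms deeper in the airway however good the PCR is. Extract their frozen samples separately and run replicate, species-specific qPCR beside blanks and pigs negative by both methods. How often such reads confirm in pigs is uncertain, so wait for that result. If the controls stay clean, move confirmed pigs to the infected group, then run your comparison with both the corrected and the original labels.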